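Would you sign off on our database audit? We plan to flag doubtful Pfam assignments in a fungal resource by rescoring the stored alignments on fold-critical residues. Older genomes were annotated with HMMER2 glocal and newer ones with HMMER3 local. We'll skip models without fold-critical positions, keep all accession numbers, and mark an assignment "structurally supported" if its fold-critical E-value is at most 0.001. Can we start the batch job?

The part I would stop at is awarding one label, on one number, to records that were admitted under different rules. A second test is usually weakest against errors that were chosen for scoring well on a similar first test. How much it catches therefore depends on how the records got there.

Your newer records are HMMER3's prefiltered, high-scoring fragments. Your older ones come from a search that also reports poor full-length alignments. You might expect the older errors to benefit most when loop penalties disappear, but it is HMMER3's that look more significant. Selection is probably involved, though the cause isn't settled. At 0.001, something like half of HMMER3's reported wrong-superfamily hits can pass, against a much smaller share of HMMER2's. The newer genomes could seem cleaner simply because more of their mistakes receive your label.

Please hold the job until you have calibrated a cutoff for each program. HMMER3's is likely to be 100 to 1,000 times stricter. Search SCOP sequences using the versions, libraries, filters and reporting thresholds that produced your stored alignments, since changing these can move the answer. Treat hits outside each superfamily's full set of models as negatives, rescore them, and find where 1% of each program's negatives pass. Values of 1e-6 for HMMER2 and 1e-9 for HMMER3 are only starting guesses. Confirm yours on held-out superfamilies, then have the audit select its cutoff according to each record's source program.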